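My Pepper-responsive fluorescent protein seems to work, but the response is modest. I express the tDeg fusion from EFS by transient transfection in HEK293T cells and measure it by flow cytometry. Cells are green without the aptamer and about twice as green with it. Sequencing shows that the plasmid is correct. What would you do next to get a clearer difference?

Such data typically arise when reporter is made faster than it can be destroyed, so it builds up without Pepper. Even EFS can be that strong. Switch to UbC, with miniCMV as a comparison, and expect darker controls and roughly tenfold and sixfold responses, respectively. The weaker miniCMV gives up some signal. Because these estimates have thin support, measure both yourself at your usual time with comparable aptamer expression. Calculate the plus-Pepper mean over the minus-Pepper mean, noting any autofluorescence subtraction, and choose the best ratio that combines near darkness with adequate signal.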